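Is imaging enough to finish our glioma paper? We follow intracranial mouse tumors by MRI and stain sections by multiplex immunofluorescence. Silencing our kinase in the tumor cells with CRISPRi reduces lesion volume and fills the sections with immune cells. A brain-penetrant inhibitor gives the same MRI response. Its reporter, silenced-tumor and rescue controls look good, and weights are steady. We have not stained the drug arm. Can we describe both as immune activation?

Not yet. CRISPRi affects only the implanted cells, while your inhibitor also reaches immune cells and marrow. Equal lesions can conceal opposite immune changes, and your controls would miss that. With Ago2, genetic loss can boost infiltration and require lymphocytes, while acriflavine can remove about half the infiltrate and work without them. Experience differs between labs and compounds, so find out what yours does.

Look up its other targets, especially those needed for cell division. Then stain brains from about treatment day five, while lesions are comparable, and from a later point. Count CD45+ cells and subsets per square millimeter of tumor, distinguishing resident microglia. If density drops, examine blood, spleen and drug-treated silenced tumors.

Also repeat drug versus vehicle and silencing versus control guide in normal and Rag2-deficient mice. Divide each intervention's mean MRI volume by its control's, and test the intervention-by-host interaction on log volumes. If silencing's ratio returns toward 1 in deficient mice while the drug's stays low, they work differently.

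Use one description only if both dependence and density change match.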